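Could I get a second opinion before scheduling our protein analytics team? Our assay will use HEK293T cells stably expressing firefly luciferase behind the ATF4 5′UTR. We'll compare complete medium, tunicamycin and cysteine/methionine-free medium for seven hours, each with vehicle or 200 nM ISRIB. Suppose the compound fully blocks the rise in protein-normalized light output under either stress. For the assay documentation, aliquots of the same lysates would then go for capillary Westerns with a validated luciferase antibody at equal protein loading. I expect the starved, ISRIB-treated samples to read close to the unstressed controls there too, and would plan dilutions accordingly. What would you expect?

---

The Western and the light measurement will examine the same protein in the same lysates, both normalized to total protein. For them to disagree, starvation or ISRIB would have to change the light produced per luciferase molecule. Endogenous ATF4 could diverge from the reporter through its own transcription and turnover, but that doesn't matter with a luciferase antibody.

Could starvation leave a large pool of inactive luciferase? Without cysteine and methionine, ribosomes might stall or misincorporate residues. However, methionine shortage also limits initiation, and most truncated products would be degraded or separate from the full-length peak. I see little reason to expect enough inactive, full-length protein to upset a dilution plan. Changes in cellular ATP should also matter little, since a standard lysate assay supplies ATP and luciferin in excess.

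ISRIB can fail against strong stress, but here the block is given, and direct enzyme inhibition masquerading as a block would show up in the complete-medium ISRIB wells. That leaves the possibility of undershooting the baseline. Luciferase turns over within hours, so seven hours of restricted synthesis could lower its abundance. That loss would lower the light output too, so it would be visible before any aliquots were submitted.

I therefore expect, with fairly high confidence, that the starved, ISRIB-treated samples will read close to the unstressed controls, or somewhat below if their luminescence does. I would schedule the team and plan the dilutions as proposed.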